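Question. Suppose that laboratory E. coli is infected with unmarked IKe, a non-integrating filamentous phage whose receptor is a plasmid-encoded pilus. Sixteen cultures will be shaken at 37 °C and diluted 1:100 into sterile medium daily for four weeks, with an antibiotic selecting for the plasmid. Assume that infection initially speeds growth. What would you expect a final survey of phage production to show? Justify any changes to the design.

Model answer. Loss of the receptor plasmid is the obvious concern, but the antibiotic removes cells that drop it.

No such selection acts on the phage, which must persist through many divisions without a place in the chromosome. Elements in that position can be left out of some daughter cells, and they dwindle unless transmission or selection makes up the shortfall.

The related phage M13 can vanish from most populations on this regime, probably for that reason, despite faster initial growth and selection for its receptor plasmid. I would therefore suspect that many IKe cultures will end up producing nothing, and that their traits could be wrongly credited to four weeks of infection. Whether IKe really behaves this way needs testing.

Adding about 1% uninfected ancestral cells at every transfer can maintain M13. For IKe, I would pilot several fractions, such as zero, 1% and 10%, using ancestor freshly grown from frozen stock. Because a culture may keep growing quickly after its phage has gone, I would spot cell-free filtrates on a susceptible lawn every five passages and check negative cultures by PCR. The full experiment should use the lowest fraction that retains phage.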